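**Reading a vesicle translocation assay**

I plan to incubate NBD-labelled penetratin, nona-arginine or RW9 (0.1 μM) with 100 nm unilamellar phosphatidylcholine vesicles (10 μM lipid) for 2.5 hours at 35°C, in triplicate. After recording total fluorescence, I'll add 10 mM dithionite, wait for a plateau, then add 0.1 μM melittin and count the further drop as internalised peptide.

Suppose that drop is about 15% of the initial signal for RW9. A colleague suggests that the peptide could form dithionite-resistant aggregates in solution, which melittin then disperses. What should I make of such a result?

What we actually measure is NBD that escapes dithionite until melittin arrives. At one melittin per hundred lipids, phosphatidylcholine vesicles should become permeable, exposing any label inside. If nothing were sheltered, dithionite would take us to background and melittin would do almost nothing.

Could aggregates provide that shelter? They would have to hold roughly a seventh of the label, exclude a small reductant present in a hundred-thousand-fold excess, and then fall apart on meeting 0.1 μM melittin. RW9 has tryptophans, but it is short, very soluble, strongly cationic and only at 100 nM. Any loose clusters should remain accessible to dithionite, and melittin, itself cationic, has no obvious reason to disperse them. Opening vesicles is a much likelier action.

Could the addition itself lower the signal? Dilution would need an added volume comparable to the sample's or larger if the plateau is low, and 10 μM lipid scatters little light. Continuing reduction of outside peptide also cannot explain a distinct 15% step after a true plateau. Slow dithionite leakage would instead make us underestimate the inside pool.

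We should be more careful about turning signal into amount. These vesicles enclose roughly 0.003% of the sample volume, so simple equilibration with their water would be invisible. The protected peptide must be concentrated, most plausibly on the inner leaflet. NBD is also brighter in a membrane than in water, and binding to neutral lipid is probably incomplete, so 15% of the fluorescence could represent severalfold less of the peptide.

We should read the result as evidence that some RW9 has crossed the bilayer, and report it as 15% protected fluorescence. Solution aggregates are an unlikely explanation. Running the same incubation and additions without vesicles would answer the colleague directly, and we would expect essentially complete quenching by dithionite with no further melittin step.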